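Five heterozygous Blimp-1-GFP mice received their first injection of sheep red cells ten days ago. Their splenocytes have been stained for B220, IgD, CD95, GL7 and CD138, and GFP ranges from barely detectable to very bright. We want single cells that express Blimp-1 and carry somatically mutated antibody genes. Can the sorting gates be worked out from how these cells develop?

Among B220-positive, IgD-low, CD95-positive cells, collect all GL7-positive GFP-positive cells plus the GFP-bright cells with little or no GL7.

This follows from two likely origins. Germinal center cells mutate, then apparently shed GL7 as Blimp-1 rises. They therefore move from GL7-positive dim through GL7-positive bright to GL7-low bright, leaving a strict GL7 gate with their mutations intact. Probable extrafollicular cells instead appear GL7-negative and dim, and are mostly germline, so discard them. Brightness thus separates the two groups where GL7 cannot. These origins are inferred, so sequence a few cells from each.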